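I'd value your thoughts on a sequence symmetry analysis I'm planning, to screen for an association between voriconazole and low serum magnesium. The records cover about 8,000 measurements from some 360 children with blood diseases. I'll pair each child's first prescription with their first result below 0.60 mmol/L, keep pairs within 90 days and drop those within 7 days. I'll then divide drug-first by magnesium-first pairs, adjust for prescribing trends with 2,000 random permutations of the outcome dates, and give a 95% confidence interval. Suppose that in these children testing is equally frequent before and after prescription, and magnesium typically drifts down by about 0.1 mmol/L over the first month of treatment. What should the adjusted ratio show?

I start with what a fall of 0.1 mmol/L does at a threshold of 0.60. If magnesium were roughly 0.80 with a standard deviation of 0.10, about 2% of results would be low beforehand and 16% afterward. With equally frequent testing, first low results should accumulate after prescription.

Could the cutoff change that direction? If it sat near the usual concentration, many children would have their first event on an early test, before receiving voriconazole. But 0.60 is well below normal, so I expect nearby cutoffs to change the case count and ratio size without reversing it. Dropping the first seven days also loses only part of a decline that develops over a month.

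I also wonder whether the adjustment could absorb the signal. Shuffling outcome dates among children preserves calendar trends while breaking each child's link between prescription and event, so most of the asymmetry should survive.

I therefore expect an adjusted ratio above 1, with a confidence interval that probably excludes 1 if several dozen or more pairs qualify. I would read that as a valid screening signal, although it cannot by itself separate voriconazole from treatments begun alongside it.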